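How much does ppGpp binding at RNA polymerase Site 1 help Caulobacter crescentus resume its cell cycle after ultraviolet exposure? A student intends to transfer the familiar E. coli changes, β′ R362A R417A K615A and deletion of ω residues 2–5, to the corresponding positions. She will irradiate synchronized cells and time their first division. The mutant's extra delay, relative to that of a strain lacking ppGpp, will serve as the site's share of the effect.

Let T be the division delay caused by irradiation. The proposed share is

F = [T(mutant) − T(wild type)] / [T(null) − T(wild type)].

The numerator reflects only the function that the mutation removes. A small F can therefore come from either an unimportant site or an incompletely disabled one, and timing cells cannot separate the two.

Allele choice matters greatly in E. coli. The familiar mutant is only moderately sensitive to DNA damage, yet β′ K615A I619A D622A Q623A is almost as sensitive as the null. If that gap arises from guanine contacts left in the familiar mutant, copying it could carry residual binding into Caulobacter.

It follows that binding must be measured independently. Make the four corresponding alanine substitutions, keep ω whole, and compare purified mutant and wild-type elongation complexes for radiolabeled ppGpp binding on nitrocellulose. Check ppGpp-induced pausing as well, since spotting can miss weak binding. Should binding persist, try removing further contacts to the base.

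The student should build the four-residue version and calculate F once its binding defect is confirmed.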